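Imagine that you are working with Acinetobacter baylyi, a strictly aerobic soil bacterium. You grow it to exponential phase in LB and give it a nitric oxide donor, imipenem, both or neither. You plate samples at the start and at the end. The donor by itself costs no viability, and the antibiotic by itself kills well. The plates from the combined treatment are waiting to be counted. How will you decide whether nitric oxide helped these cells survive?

Ordinarily you would compare survival in the broth and stop, which can mislead with E. coli. In rich medium, that organism appears to maintain proton motive force under NO by fermenting or switching electron acceptors, so the drug keeps killing.

But our bacterium is a strict aerobe that depends on oxygen respiration. It lacks those escape routes, so LB is a fair place to look. Count your plates, divide final by starting counts, and report log10 of combined survival over drug-only survival as the protection in LB.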